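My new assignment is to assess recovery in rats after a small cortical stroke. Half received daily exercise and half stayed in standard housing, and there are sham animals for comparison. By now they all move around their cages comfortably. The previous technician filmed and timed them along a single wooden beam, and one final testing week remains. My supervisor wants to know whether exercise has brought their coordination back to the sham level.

The same crossing time can come from quite different movements. Mildly impaired mice sometimes crawl about as quickly as others walk, and if rats do too, I could mistake compensation for recovery. The mouse evidence is thin and varies between labs, so I must compare crawling and walking times in our existing footage.

For the final week, I will pilot four rat-sized widths on shams, from easy to hard, because a lingering deficit might emerge only midway or only at the narrow end. After two training days, I will film three attempts per width.

Before reading any times, I will mark every attempt, blind to group, as walked (belly up, paws on top), crawled (belly dragging or sides clasped) or failed (fell, jumped or rescued). Walking success is walks over attempts, failures included. Fisher's exact test will compare the proportions of exercised and sham rats that mostly walk, at 0.05/4 per width.

I will tabulate times and slips by style and check weight and strength. Sham-like speed with persistent crawling would not demonstrate recovery.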